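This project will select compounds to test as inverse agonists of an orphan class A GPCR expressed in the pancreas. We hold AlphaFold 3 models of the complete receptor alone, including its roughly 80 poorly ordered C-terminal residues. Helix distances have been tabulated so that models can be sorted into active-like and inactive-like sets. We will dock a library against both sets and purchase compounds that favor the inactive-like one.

Both docking sets will be drawn from new predictions whose input ends just after helix 8. In the existing models, the tail may occupy the effector cavity and imitate a bound partner despite its low confidence. Sorting those models could amount to sorting by tail placement, and that error would carry into our purchases. Stripping tail coordinates during docking preparation would leave the helices biased.

We will choose the boundary from homologous structures and the pLDDT decline, verify that helix 8 folds, and repeat with a neighboring cut. Each input will receive 20 seeds with five models each. We will plot the Cα distances 3.50 to 6.36 against 5.58 to 8.47, and two pocket distances against each other, alongside active and inactive homologs.

Because the tail's effect is of unknown size, we will count insertions in the original ensemble and compare it with the new one before selecting models. Persistent opening may reflect training bias. State assignments will remain provisional, and basal signaling assays will decide which compounds are inverse agonists.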